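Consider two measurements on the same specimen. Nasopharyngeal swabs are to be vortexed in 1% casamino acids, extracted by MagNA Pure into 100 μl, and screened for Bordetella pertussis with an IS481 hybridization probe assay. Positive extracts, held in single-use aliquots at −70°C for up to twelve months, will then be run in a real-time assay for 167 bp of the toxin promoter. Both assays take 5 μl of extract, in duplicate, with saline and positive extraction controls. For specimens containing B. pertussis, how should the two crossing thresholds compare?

I'll follow the DNA from the swab. Some bacteria stay in the fibres, and some DNA is lost during extraction, but both targets lie on the same chromosome and share those losses. Each assay then receives 5 μl of the same 100 μl extract, so sampling and any carried-over inhibitors are also shared. What differs is copy number: each genome has one toxin promoter but roughly 50 to 250 copies of IS481.

Only the promoter assay follows storage, so could degradation make it look worse? Losing half the amplifiable template would cost one cycle, and rivalling the copy-number effect would require losing about 98% or more. Purified DNA at −70°C, thawed once and read over just 167 bp, should suffer very little in a year. Adsorption to the tube might remove a little, but human DNA from the swab acts as a carrier.

At the final readout, different amplification efficiencies, probes and threshold settings could move the gap by a cycle or two. That is unlikely to erase the six to eight doublings separating the starting amounts.

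I therefore expect IS481 to cross first, with the toxin promoter roughly six to eight cycles later and a fairly steady offset across well-loaded specimens. Weak IS481 positives, roughly in the mid-thirties or later, may put one genome or less into each reaction, so their promoter duplicates will often be discordant or negative. That would be expected from sampling a single-copy target and would not by itself indicate storage damage or a false screening result.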